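See malaria cysts in a mosquito's gut, and you might mark the insect as a future transmitter. In sustained heat you would often be wrong. Many of those infections never arrive in the salivary glands, possibly because the cysts are cleared or fail to burst.

Biochemists can miscount in a similar way. They score DNA as loaded into the protein ring cohesin if it survives cold salt washes, but a half-finished complex survives too. Both tallies treat reaching a checkpoint as completing the journey.

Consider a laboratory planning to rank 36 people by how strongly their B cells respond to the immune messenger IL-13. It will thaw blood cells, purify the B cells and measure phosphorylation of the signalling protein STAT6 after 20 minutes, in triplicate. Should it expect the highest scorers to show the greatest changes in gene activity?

Phosphorylation is another checkpoint, equivalent to the cyst or the half-loaded ring, and gene activation lies beyond it. Some high scorers may therefore be feeble responders, however closely their triplicates agree. How often is uncertain, since few donors have been examined.

The explanation lies in the receptor chain IL-13Rα1. Individuals make different amounts of a shortened version that gets STAT6 phosphorylated but works against the full-length form's later effects. A harsher, warm incubation fixes the cohesin assay, but here the answer is closer to dissecting the glands: look further along. Grow each person's cells with and without 20 ng/mL IL-13 for about a day, then stain for CD23, a surface protein that IL-13 induces. Rank by the gain in positive live B cells over the untreated culture, and retain phosphorylation to help locate any failure.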